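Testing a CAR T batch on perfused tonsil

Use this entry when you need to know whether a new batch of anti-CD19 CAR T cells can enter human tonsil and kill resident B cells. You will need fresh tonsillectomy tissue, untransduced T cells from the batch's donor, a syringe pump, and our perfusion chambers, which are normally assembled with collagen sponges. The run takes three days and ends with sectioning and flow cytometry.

The detail that matters is that intact tonsil will spend three days under flow. Held between sponges, it sheds immune cells and its viability falls, so B cells disappear whether or not the batch works. Assemble these chambers with agarose instead.

1. Cut the tonsil into 3 mm cubes and allocate four to each chamber. Count live cells in a few spare cubes now, so that you have a fresh reference.

2. Embed each set in 300 µL of 0.5% agarose at 40 °C and wait for it to set. This is the most important step, because it improves both cell retention and viability. Whether it does so by preventing washout or by cushioning the tissue remains an open question.

3. Add 10 mL of medium containing IL-2 and IL-7, which support the T cells. Program alternating 3 mL infusions and withdrawals at 1 mL/min, separated by five-second pauses. Keep these settings, since the benefit is established at this flow.

4. At 24 hours, add one million CFSE-labeled CAR T cells to each test chamber's medium. Do not peel off or cut the gel. It could reduce entry or alter cell behavior, but enough cells get through to deplete B cells measurably.

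5. Give matched chambers the same number of untransduced T cells. These account for changes caused by culture and by adding T cells at all.

6. Harvest 48 hours after dosing, which allows time for depletion to show. Reserve some cubes for sections and dissociate the others.

7. Look for labeled cells inside the sections, since a suspension cannot distinguish cells that entered from cells on the surface. Expect them to be a few percent of tissue cells or fewer, and do not reject a batch for that.

8. Count live B cells in the dissociated cubes, because entry alone does not demonstrate killing. Judge the batch by the reduction relative to the untransduced chambers.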